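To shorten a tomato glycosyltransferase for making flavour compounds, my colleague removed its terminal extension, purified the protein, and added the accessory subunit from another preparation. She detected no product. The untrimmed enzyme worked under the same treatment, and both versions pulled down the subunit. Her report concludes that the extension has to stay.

That conclusion is premature. The subunit may prevent aggregation while the enzyme is being made, and only the untrimmed version may be able to recover from its absence. Both her controls could pass regardless, since binding does not prove function. She should co-express each version with the subunit, isolate unaggregated complexes, and compare rates at equal enzyme concentration with saturating subunit. If the trimmed complex makes product, catalysis does not require the extension. Nobody knows how common this rescue is, so she must test the trimmed construct itself.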